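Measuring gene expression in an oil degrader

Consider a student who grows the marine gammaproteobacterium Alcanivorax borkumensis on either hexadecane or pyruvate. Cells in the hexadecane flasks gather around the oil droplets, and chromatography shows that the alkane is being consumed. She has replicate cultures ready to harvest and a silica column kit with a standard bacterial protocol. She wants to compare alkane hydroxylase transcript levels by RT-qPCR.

The choice of lysis method depends chiefly on the cell envelope. Some familiar oil degraders, notably Rhodococcus and Gordonia, are coated in mycolic acids. A short treatment with dilute lysozyme can leave them unopened, while steel beads tend to give degraded RNA or none. They are best treated with 40 mg/mL lysozyme at 37 °C for one hour, without detergent, before column purification.

Alcanivorax shares their diet, but as a gammaproteobacterium it has a thin Gram-negative wall and no mycolic acid layer. The standard protocol is therefore the right choice. Prolonged digestion would add an hour in which transcript levels could drift.

The student should stabilize and pellet the cells promptly, remove the medium and residual oil, and follow the kit's directions for Gram-negative bacteria. She should then digest contaminating DNA and include reactions lacking reverse transcriptase to confirm its removal. Once absorbance ratios show acceptable purity and a gel shows sharp 23S and 16S bands, she can proceed with her comparison.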